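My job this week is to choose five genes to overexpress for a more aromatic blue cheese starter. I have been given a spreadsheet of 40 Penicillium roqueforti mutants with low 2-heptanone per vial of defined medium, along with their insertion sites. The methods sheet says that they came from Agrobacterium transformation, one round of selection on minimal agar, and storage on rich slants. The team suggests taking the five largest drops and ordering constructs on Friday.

That ranking could favour strains that barely grew. A gene needed to make adenine could top the list, yet overexpressing it would probably add no aroma.

One round on minimal agar does not exclude such auxotrophs. Surrounding hyphae and bacteria may have fed them, although that is only a hypothesis. Once in the collection, nearly every one would score as low in a medium lacking its nutrient, so even rare survivors could take several of my five places.

Before ordering, I will obtain bacteria-free, single-spore cultures on rich agar. Equal doses of washed spores will go on separate plates of rich, antibiotic-free selection and assay media for a week, with parental controls. Strains that need rich medium will get amino acids, vitamins and nucleobases, in mixtures and then individually. I will then measure dry mass and heptanone with and without the effective supplement.

Any strain that recovers both moves off my shortlist. I will favour those with normal mass and little aroma, and confirm their genes by complementation before we pay for overexpression constructs.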